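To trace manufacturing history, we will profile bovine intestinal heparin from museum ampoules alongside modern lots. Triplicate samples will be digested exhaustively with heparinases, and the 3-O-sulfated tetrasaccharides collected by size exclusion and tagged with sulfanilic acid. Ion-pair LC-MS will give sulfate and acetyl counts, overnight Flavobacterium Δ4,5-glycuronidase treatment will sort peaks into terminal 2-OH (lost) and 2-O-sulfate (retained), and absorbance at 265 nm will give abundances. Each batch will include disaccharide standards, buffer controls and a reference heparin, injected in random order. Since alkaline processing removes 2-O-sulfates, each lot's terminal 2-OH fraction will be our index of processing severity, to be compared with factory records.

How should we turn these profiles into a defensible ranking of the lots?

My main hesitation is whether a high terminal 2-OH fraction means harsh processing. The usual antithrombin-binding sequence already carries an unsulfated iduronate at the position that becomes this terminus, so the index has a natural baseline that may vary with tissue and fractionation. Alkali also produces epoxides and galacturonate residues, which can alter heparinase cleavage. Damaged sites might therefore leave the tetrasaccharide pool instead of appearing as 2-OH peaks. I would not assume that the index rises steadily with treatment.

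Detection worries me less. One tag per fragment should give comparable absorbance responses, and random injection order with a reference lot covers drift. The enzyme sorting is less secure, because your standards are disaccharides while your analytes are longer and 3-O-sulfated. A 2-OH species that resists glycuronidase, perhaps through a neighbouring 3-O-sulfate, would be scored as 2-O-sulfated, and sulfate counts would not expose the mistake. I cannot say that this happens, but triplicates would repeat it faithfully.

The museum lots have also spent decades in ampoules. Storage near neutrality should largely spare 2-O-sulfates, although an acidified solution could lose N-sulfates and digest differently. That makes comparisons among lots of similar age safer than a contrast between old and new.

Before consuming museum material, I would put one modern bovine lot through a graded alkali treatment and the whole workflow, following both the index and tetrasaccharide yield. Those digests also need a test of the terminus, and I would ask which result can be trusted if the glycuronidase itself is unreliable. Treatment with Δ4,5 2-O-sulfatase alone gives one. A sulfated peak should shrink while a product 80 Da lighter grows elsewhere in the trace, often within an existing peak. An unchanged peak probably has a free 2-OH. I would not require glycuronidase to cleave the product, since it could resist for the same reasons as any other 2-OH species.

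How often that happens is beyond deduction. Limited experimental evidence on these tetrasaccharides indicates that resistance despite a free 2-OH is common, though the rate is only roughly known. Peaks untouched by either enzyme would reveal it in your material.

Calculate every lot's index from the sulfatase assignments. If it rises with alkali well beyond the spread among modern lots, rank the ampoules in tiers and compare those with the factory records. Otherwise, report the profiles as composition only.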